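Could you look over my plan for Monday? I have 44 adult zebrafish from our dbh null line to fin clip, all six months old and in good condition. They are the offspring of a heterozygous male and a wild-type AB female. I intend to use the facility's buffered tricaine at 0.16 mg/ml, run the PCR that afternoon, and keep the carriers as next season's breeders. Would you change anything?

Go ahead at 0.16 mg/ml. That dose is a concern when a group may include adult dbh homozygotes, which often die after it and need 0.08 mg/ml instead. Your fish have a wild-type mother, so they can only be wild type or heterozygous, and no such problem has been reported for either. Clip each once it is unresponsive but breathing steadily, move it to fresh system water, and watch it resume swimming. About half should be carriers, which you can breed in the normal way.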